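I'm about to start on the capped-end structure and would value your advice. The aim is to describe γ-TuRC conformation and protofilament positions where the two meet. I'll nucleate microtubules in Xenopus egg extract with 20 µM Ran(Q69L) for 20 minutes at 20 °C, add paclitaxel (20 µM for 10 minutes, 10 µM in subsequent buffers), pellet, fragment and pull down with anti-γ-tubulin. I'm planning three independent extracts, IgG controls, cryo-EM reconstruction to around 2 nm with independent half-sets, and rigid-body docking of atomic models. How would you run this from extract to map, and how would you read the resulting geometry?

Paclitaxel catches my eye, since it can alter lateral contacts and protofilament number. But yours arrives after nucleation, when the capped lattice is already built, and its remaining effects are roughly ångström-scale, too small to mimic nanometre spoke displacements. I'd keep it.

Pellet through warm glycerol, fragment at room temperature, capture, elute gently and vitrify, checking that IgG pulls down few capped ends. Pick ends, sort by protofilament number, refine half-sets without imposing symmetry, and dock spokes individually. Then compare each γ-tubulin's radius, rise and angle with the adjoining lattice. A match throughout means a closed template, while nanometre offsets recurring across extracts mean incomplete closure. Leave side-chain contacts uninterpreted at this resolution.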